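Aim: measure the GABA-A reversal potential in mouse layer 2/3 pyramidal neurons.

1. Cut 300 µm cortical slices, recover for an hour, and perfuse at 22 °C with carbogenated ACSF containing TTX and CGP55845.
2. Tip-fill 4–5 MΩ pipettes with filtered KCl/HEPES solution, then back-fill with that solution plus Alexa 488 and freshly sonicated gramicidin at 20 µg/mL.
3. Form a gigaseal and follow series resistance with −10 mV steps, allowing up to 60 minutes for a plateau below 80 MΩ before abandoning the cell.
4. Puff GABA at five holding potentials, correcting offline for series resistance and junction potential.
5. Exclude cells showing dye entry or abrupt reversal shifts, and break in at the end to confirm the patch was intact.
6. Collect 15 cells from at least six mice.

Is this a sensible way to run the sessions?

A useful GABA-A reversal measurement must leave the neuron's own chloride concentration undisturbed. Gramicidin suits this purpose because its pores conduct small monovalent cations while excluding chloride.

The most serious hazard is unnoticed rupture, which would let the KCl solution flood the cell and move the reversal towards zero. Here, Alexa 488 cannot cross gramicidin pores, so somatic fluorescence exposes a breach. Abrupt shifts provide a second warning, and the final break-in shows what rupture looks like in that same cell. Gramicidin leaking during the approach could hinder sealing, but the gramicidin-free tip fill addresses this. The concentration and the hour allowed for perforation are both reasonable.

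Series resistance approaching 80 MΩ could also distort the result, since a 100 pA current would produce an error of about 8 mV. However, resistance is monitored and corrected offline, which handles the offset when total current, including holding current, is used. The GABA-evoked component also vanishes at reversal. Repeated puffs can shift chloride, but five potentials impose a modest load with ordinary brief, spaced applications, and nothing stated suggests otherwise.

Contaminating currents seem unlikely to matter. CGP55845 blocks the GABA-B potassium current that would pull the estimate negative, and TTX suppresses spike-driven network activity. Remaining miniature events should be small and brief beside the puff response, so glutamate antagonists are not essential. Bicarbonate in the carbogenated solution makes the reversal somewhat more positive than the chloride equilibrium potential, but that is properly part of the quantity sought. Likewise, recording at 22 °C slows chloride transport, which defines the conditions of the measurement without invalidating it.

None of these concerns justifies altering the protocol, and the sessions should go ahead as planned. Confidence is fairly high that they will give a sound GABA-A reversal potential for these neurons in quiet slices at room temperature. The remaining risk is mainly a slow yield of acceptable cells, with little reason to expect a misleading value.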